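How completely does a block work? In flies, Gal80 shields chosen neurons from the gene activator Gal4. Yet CCAP-Gal80 leaves MIP-Gal4 partly active in neurons needed for moulting, probably because those cells make too little repressor for their activator.

In targeted nanopore sequencing, removing phosphates should stop unwanted DNA ends from taking adapters. Amplified cDNA has very many ends, however, and their surviving hydroxyls probably still attach adapters, which occupy pores without giving reads. Both blocks leave enough activity to matter.

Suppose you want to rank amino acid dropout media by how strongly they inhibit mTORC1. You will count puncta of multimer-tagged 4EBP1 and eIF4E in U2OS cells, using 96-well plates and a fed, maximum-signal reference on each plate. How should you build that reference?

The reference requires a block too, this time between mTORC1 and 4EBP1. The customary T37A/T46A/S65A/T70A mutant (4A) probably retains other regulated sites, much as the DNA retains hydroxyls. It can read low when fed, making partial inhibition by a medium look complete.

Because 4A can gain puncta upon inhibition, it is undependable as an always-on control or counter-screen. Findings vary between labs, so check yours.

1. Change all 4EBP1 serines and threonines to alanine. Alanines across RAIP, residues 13–16, are a less characterized alternative.
2. Treat this construct, 4A and wild type with vehicle or 50 nM Torin1 for 12 hours.
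3. Within matched fluorescence bins, choose a reference that is equally punctate under both treatments.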